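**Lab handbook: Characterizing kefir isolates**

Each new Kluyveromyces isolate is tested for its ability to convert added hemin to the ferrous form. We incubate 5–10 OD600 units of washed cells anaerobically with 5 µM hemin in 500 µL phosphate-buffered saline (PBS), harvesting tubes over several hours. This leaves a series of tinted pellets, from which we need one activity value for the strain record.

1. Keep everything oxygen-free and leave out ferricyanide, since both oxidants erase the ferrous signal.
2. Suspend each drained pellet in 600 µL of **10% pyridine in 0.2 M NaOH for 1–2 minutes**. The familiar 40% reagent can generate extra ferrous heme, probably by lysing cells.
3. Centrifuge immediately at full speed. Never sonicate or bead-beat, because cell contents must stay out of the extract.
4. Combine 500 µL supernatant, 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. Pyridine thus reaches **20% only after the cells are gone**.
5. Seal 900 µL in a cuvette and scan 500–600 nm four times within 15 minutes. Upward drift suggests leakage, and downward drift suggests air.
6. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan to obtain the total. Percent reduced is 100 × corrected A557 before / after. Record its slope over time, because starting values can exceed zero.
7. For unfamiliar species, try 10%, 20% and 40%, since evidence for this choice is limited. Adopt the lowest giving steady readings and adequate recovery.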